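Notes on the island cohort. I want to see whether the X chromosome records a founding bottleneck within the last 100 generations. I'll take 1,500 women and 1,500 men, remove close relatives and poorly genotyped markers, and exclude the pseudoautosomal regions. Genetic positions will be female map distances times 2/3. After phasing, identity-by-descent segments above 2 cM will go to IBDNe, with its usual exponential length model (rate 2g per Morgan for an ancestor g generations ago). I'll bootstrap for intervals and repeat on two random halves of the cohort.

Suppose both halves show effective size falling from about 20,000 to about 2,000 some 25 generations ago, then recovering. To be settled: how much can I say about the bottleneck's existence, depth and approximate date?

An X chromosome traced backwards passes through both sexes, recombining only in females and never visiting two males in succession. It spends about two thirds of its meioses in females whatever the breeding sex ratio, so the scaled map has the right average rate. Individual paths differ, which could blur the date, but two lineages meeting 25 generations ago undergo roughly 33 female meioses, give or take two. That spread is far too small to create or greatly displace a tenfold dip.

Men carry one X, so their segments and the number of haplotype pairs must be counted accordingly. A miscount would mainly rescale the curve, leaving the dip in place.

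Precision could also be overstated. IBDNe bootstraps over chromosomes, so the X must be divided into regions, and the two halves share one population history, so their agreement mainly tests sampling noise.

With those settings correct, the result supports a real bottleneck, roughly tenfold, to an X effective size near 2,000 about 25 generations ago, or some 600 to 750 years. Smoothing could make a brief, severe crash look broader and shallower, and shift it by several generations. The minimum is not a founder headcount, and attributing it to the founding needs historical support.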